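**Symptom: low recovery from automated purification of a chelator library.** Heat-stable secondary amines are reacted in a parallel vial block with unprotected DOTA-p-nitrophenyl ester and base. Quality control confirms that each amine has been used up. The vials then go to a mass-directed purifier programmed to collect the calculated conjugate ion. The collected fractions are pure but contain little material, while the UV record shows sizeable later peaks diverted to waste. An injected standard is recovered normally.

**Likely cause:** The collector may be rejecting conjugate that bears one to three extra p-nitrophenyl groups on the chelator. These forms miss the mass trigger, but heat converts them into product. Adjusting the gradient will not do that.

**Check:** Search the stored spectra for neutral masses of amine + 386.18 + 121.02n, with n from 0 to 3. Doubly charged signals are separated by 60.5.

**Remedy:**

1. Stir affected vials at **70 °C for 3 hours before any evaporation or acid quench**, because base should assist cleavage. Leave out adduct-free vials and ligands sensitive to warm base, and test doubtful ones on an aliquot.
2. Confirm in cooled samples that the adducts have gone and the product has grown. Do not judge by p-nitrophenol, which surplus reagent also releases.
3. Extend heating with hourly checks if necessary, stopping if anything degrades.
4. Cool, evaporate and purify on C18 in water/acetonitrile with 0.1% TFA. Keep fractions of at least 95% purity without adducts or metal complexes.

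The improvement has not been quantified, so compare recovery from heated and unheated portions of one vial.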